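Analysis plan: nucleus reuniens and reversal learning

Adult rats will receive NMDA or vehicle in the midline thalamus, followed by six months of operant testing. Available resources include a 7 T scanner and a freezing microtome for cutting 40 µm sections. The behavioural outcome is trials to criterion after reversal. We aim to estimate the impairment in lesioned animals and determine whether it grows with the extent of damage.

Failed lesions would dilute the group effect, and biased volumes would distort its relation to damage. We will therefore decide inclusion by early MRI and measure damage with NeuN.

**Inclusion**

1. One hour after infusion, when hyperintensity is clear and most extensive, we will acquire T2-weighted turbo-RARE images (TR 2000 ms, effective TE 48 ms, 0.08 mm pixels, 0.3 mm slices).
2. We will confirm needle tip placement, outline the hyperintensity and multiply summed areas by slice spacing. Vehicle should leave only a trace along the track.
3. NMDA rats with little or no signal will be excluded before training. The cutoff will be fixed beforehand by matching pilot scans, including vehicle controls, to histology.

Scan volume will not serve as the damage measure. It overstates the final lesion roughly fivefold, and the ratio varies too much between rats to correct.

**Extent of damage**

Routine low-magnification cresyl violet tracing recovers about half the lesion because stained glia obscure its edge. It recovers less after survival as long as ours.

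4. Free-floating sections will be blocked and incubated in mouse anti-NeuN (1:2000, 18 hours, room temperature), followed by biotinylated secondary antibody (1:500, one hour), avidin-biotin peroxidase and diaminobenzidine.
5. From a random start, we will trace the neuron-free zone, including gliosis, on every fourth section. Volume equals summed area × 0.16 mm.
6. Sampling will be increased if the Gundersen-Jensen coefficient of error exceeds 7%. Where tissue has collapsed, we will also compare spared volume with shams.

**Validation and inference**

7. Support for this approach is limited and differs among laboratories, so the analyst must check both stains on adjacent pilot sections, measuring an undamaged structure in each to rule out unequal shrinkage. Any change of scanner, dose or target requires recalibration.
8. We will compare trials to criterion between groups, then regress it on NeuN volume within the lesioned group.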